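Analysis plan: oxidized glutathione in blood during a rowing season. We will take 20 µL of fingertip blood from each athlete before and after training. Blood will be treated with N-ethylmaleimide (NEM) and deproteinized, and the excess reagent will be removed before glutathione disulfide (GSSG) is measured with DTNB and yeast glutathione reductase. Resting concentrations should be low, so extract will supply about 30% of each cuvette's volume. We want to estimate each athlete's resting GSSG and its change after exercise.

NEM will be removed with 1-octanol. The customary solvent, dichloromethane, costs about half the reaction rate at this sample loading, probably because some dissolves in the aqueous layer and inhibits the reductase. Chloroform and ethyl acetate cost more. Matched standards would correct the bias, but resting samples would still lie close to the blank. Octanol barely dissolves in water and preserves about 95% of the rate.

1. Blood will immediately be diluted tenfold in hypotonic buffer containing 2 mM NEM. After two minutes, we will add trichloroacetic acid to 2% and centrifuge. Longer exposure will be avoided because NEM slowly modifies GSSG.
2. We will shake 150 µL of supernatant with 750 µL of octanol for two minutes, spin for 30 seconds at 10,000 × g, and discard the upper layer.
3. Each sample will receive three extractions in total, leaving roughly 16 µM NEM. No evaporation is required.
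4. The aqueous layer will go into 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base. A mock extract will confirm the pH.
5. We will add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL final, and record absorbance at 412 nm for two minutes. All solutions will share one temperature.
6. GSSG will be calculated as (sample slope − blank slope) / calibration slope, using identically processed standards, and normalized to hemoglobin. Each athlete's resting value will be subtracted from the post-exercise value.

Before recruitment, we will compare a processed standard with GSSG in plain buffer. If it is much slower, we will test acid alone, acid plus solvent, and both with NEM. The lowest standard should run at least three times as fast as the blank, and linearity will be checked for every enzyme lot.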